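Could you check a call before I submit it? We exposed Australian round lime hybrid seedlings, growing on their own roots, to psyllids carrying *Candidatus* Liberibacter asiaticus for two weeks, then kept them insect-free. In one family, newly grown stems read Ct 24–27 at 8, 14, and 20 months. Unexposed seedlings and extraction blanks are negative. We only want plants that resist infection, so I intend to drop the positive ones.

Go ahead and drop them. Stem readings become ambiguous when an infected rootstock or inoculum graft remains attached and can keep feeding bacteria into the tissue. Your seedlings have their own roots, and their exposure ended when the psyllids were removed. Continuing import therefore cannot explain strong, persistent signals in stems that grew afterward. The bacteria have multiplied in these plants, and your negative controls argue against contamination.

Score the positive seedlings as susceptible to infection, record the tissue and dates, and submit. This decision needs no additional transmission or regrowth tests.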